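A cellulose chemist would naturally assume that an hour in strong sulfuric acid prepares any purified powder for sugar analysis. I read today that some coarse, clumped grades partly survive it, probably because acid enters slowly, so glucose is underestimated. Milling and longer soaking help. My takeaway is that a reagent's apparent failure can depend on how its target is packed.

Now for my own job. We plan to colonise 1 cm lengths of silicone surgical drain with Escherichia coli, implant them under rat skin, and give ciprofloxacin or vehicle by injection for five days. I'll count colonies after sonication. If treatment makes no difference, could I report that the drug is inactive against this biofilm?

My target is packed away too. Ciprofloxacin is my acid, and the inside of the drain is the middle of a clump. Subcutaneous catheter pieces have no through-flow and get blocked with tissue and immune cells, which probably explains why they can mask an antibiotic's effect on staphylococci. I don't know that this holds for my drug and tubing, but I couldn't exclude it, so "inactive" might be false.

I can't count on longer exposure, because my barrier develops in the animal. I'll divide half the pieces lengthwise before inoculation and implant them with the open channel down against the tissue. The others stay whole, and both kinds get vehicle controls. If shelter matters, the opened pieces should respond more, and I'll base the efficacy test on those.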